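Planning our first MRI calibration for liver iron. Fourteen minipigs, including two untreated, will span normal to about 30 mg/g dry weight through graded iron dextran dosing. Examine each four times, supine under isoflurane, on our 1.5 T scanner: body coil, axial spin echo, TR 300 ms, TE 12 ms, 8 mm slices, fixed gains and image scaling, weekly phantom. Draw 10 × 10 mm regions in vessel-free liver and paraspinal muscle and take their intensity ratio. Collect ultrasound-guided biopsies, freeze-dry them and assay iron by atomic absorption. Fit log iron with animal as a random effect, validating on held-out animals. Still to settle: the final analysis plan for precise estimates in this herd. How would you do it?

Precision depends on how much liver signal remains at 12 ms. The planned images will show that directly against background. It also depends on what that signal is divided by, so does the muscle reference remove more scatter than it adds? Its purpose is to cancel changes in scanner scaling, yet scanner, coil, gains and scaling are all fixed, and the phantom tracks drift. Muscle brings its own noise and biological variation, and its long T1 leaves it fairly dim at TR 300 ms. With little shared variation to cancel, division could well worsen the estimates.

Keep the scans as planned, but fit log iron against plain mean liver signal with the animal random effect. Run the same model on the ratio, and adopt it only if it predicts held-out animals better over the range up to 30 mg/g. Raw signal has arbitrary units, so any change of scanner or settings would require recalibration.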